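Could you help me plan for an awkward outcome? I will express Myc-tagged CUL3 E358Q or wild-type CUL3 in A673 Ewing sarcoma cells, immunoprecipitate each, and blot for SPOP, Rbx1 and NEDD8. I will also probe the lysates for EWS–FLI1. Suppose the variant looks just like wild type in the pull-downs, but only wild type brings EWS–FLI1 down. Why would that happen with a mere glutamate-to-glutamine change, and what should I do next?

That is how E358Q behaves in cultured cells. It binds SPOP and Rbx1 and is neddylated normally, but it fails to lower EWS–FLI1. SPOP also binds less EWS–FLI1 in its presence, even though the substitution is in the scaffold. That weaker grip may explain the failure, or the limiting step may be ubiquitin transfer. Your pull-downs would look normal either way, because they report only that the ligase is built and modified.

Put most of your effort into the lysate blot. Express each CUL3 at several nonsaturating levels, match them by Myc signal, and include empty vector. Leave out MG132 and other proteasome inhibitors. Wild type has to lower EWS–FLI1 clearly, so adjust the conditions until it does, and then repeat the series independently. Abundance is your best evidence because it responds to a fault in either capture or transfer, which also means it cannot tell you which you have.

If the variant consistently lowers the protein less, confirm slower turnover with a half-life measurement, such as a cycloheximide chase.

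Next, immunoprecipitate SPOP in the presence of each CUL3 and compare the EWS–FLI1 recovered. Equalize the substrate input, because the surplus in variant cells can make poor binding look adequate. Even normal binding would not overrule the abundance result.

For support, obtain a line that naturally carries the variant, if you can. Knock down CUL3 and SPOP separately in it and in wild-type lines, and verify every knockdown. EWS–FLI1 rising only in the wild-type lines suggests an impaired pathway, although unrelated lines cannot pin that on E358Q. A rise everywhere would not clear it, given possible partial activity or a wild-type allele. This experiment is worth doing, though it has not been weighed against alternatives.

If the shortfall reproduces and the half-life is longer, report E358Q as assembling normally but defective in EWS–FLI1 degradation.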